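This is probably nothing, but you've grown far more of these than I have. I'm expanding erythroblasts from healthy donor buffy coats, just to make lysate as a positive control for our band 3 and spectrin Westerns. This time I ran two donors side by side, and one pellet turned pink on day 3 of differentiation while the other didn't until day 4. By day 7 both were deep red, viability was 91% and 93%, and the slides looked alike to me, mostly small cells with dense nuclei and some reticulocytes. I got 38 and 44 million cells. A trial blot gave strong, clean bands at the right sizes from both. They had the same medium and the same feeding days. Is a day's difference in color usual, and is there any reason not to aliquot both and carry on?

Yes, a day's difference is usual, and I'd aliquot both. Donors differ a little in how quickly they make hemoglobin, and pellet color is only a rough guide. Your yields, viability, slides and blot all say that both cultures worked.

Make single-use aliquots with protease inhibitors, keep everything cold, and store them at -80°C, since spectrin and band 3 are both prone to proteolysis. Label the donors as separate lots and note the protein concentration and loading that worked, so you can switch easily when one runs out. Stick with the sample preparation from your trial blot. If anyone later sees band 3 smeared or stuck near the well, ask whether they boiled it, as warming in sample buffer at 37°C for 15 to 30 minutes limits aggregation.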